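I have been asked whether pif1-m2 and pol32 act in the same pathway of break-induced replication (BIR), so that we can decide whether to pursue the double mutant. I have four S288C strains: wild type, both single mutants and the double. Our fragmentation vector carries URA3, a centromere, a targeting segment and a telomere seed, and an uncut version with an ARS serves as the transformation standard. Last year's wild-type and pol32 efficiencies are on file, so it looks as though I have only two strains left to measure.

A circle carrying a telomere seed can yield no transformants in pif1-m2, although it needs no repair. A zero denominator leaves efficiency undefined, and a low one inflates it, distorting my pathway comparison. I will transform portions of each competent preparation with 100 ng of cut vector or seed-free pRS316, then divide cut-vector colonies by pRS316 colonies, correcting for fractions plated. Changing controls shifts the ratios, so all four strains need measuring, at least three times. The failure is known for only one vector, so I will pilot both circles.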